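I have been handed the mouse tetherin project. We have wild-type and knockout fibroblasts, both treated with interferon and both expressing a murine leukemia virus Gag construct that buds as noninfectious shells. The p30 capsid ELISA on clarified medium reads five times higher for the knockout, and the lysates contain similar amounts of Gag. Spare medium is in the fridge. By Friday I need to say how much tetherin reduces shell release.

What does my antibody see? It binds p30 whether or not that protein left in a shell. Tetherin catches shells, so free antigen could carry on escaping and supply most of the wild-type reading. My fivefold is therefore probably a floor, and twentyfold or more is conceivable. That concern comes from HIV-1 p24, where findings are mixed, so I have to check it in these fibroblasts.

I will reserve some input and pellet matched volumes for three hours at 23,000 g. For each line I need f, the amount of p30 in the pellet divided by the amount put in. Then the pellet ratio is 5 × f(knockout) / f(wild type), adjusted for any difference in lysate Gag. Similar fractions would leave me at fivefold.

The wild-type pellet may be tiny, and losing it would flatter tetherin. I will therefore assay the liquid above it too and make sure the amounts balance. Finally, I will blot serial dilutions of the knockout pellet against the wild-type pellet, checking that the Gag species match. Friday's number will be the pellet ratio, assuming equal Gag per shell.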